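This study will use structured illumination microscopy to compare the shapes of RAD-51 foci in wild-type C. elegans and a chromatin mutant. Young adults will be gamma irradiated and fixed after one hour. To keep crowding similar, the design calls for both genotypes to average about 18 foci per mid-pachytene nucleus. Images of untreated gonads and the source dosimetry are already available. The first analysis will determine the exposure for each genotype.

Focus counts arise when endogenous or induced breaks carry enough RAD-51 to be seen at fixation. Wild-type counts rise by roughly 0.7 per Gy, although conventional yields predict 2 to 2.3 breaks per Gy. Dosing from those yields would leave us well short. Because the discrepancy is unexplained, we will report only foci.

Our provisional wild-type dose is (18 − 5) / 0.7, or about 19 Gy, within the formula's useful range of 10 to 30 Gy. Agreement among laboratories is mixed, finer resolution may split foci, and some chromatin mutants show more. We will therefore check each genotype on our own microscope.

Calibration will cover 0, 10, 20, 30 and 45 Gy, with at least six gonads per dose and genotype across two biological replicates. We will count in three dimensions, exclude apoptotic nuclei, and score tracks as length divided by mean focus diameter. Each interpolated dose will be confirmed independently.

Final doses of 30 Gy or less are preferred, since 60 Gy or more alters where foci lie along chromosomes.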